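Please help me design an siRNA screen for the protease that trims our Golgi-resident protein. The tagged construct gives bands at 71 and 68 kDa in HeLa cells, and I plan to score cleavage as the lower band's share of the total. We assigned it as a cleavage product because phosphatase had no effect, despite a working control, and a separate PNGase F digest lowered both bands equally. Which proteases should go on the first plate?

First establish that your score measures cleavage. If the bands differ by phosphate, you would spend the screen looking for a protease that need not exist. Your digests leave this possible, since an N-glycoprotein doublet sometimes yields to phosphatase only after deglycosylation. The control shows enzyme activity, but cannot show that your protein's phosphate was accessible or its removal visible. This behavior is thinly documented, but checking costs one blot.

Prepare lysate with protease inhibitors and without phosphatase inhibitors. Denature it, quench the SDS with nonionic detergent, and set up a mock, both single digests and a sequential digest under matching conditions. In the sequential tube, use PNGase F first, then phosphatase with its cofactors. Load that sample next to PNGase F alone.

If the pair becomes one band without losing signal, and phosphatase inhibitors prevent this, postpone the protease library. Confirm phosphorylation by mass spectrometry and consider screening kinases. If the pair survives complete digestion, seek direct evidence of cleavage by mapping the termini, then start with secretory pathway proteases such as the proprotein convertases.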